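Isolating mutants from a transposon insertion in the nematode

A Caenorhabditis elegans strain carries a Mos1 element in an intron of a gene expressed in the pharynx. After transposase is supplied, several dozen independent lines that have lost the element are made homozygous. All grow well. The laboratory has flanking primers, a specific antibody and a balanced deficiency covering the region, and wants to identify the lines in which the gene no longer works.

Such lines arise when the element leaves and the cell repairs the broken chromosome. Repair can leave changes too small to see on a gel, and a chromosome may also carry lesions beyond the primers. A line with a normal band and intact exons can therefore lack protein, so begin with the antibody.

1. Confirm that staining disappears in a known null or deficiency homozygote.
2. Stain every line beside positive and null controls. In unsaturated images, take S as pharyngeal mean intensity minus background.
3. Calculate (S_line − S_null)/(S_control − S_null). Keep lines reproducibly below the range of control animals, whatever their band size.
4. Test for failure to complement the deficiency, then for transgenic rescue.
5. Sequence the entire locus, introns included, against the parental chromosome.

Any precise excision used as a control must also show normal protein and phenotype. Evidence for these hidden alleles is thin and comes from flies, so compare staining with PCR to see whether your collection contains them. If the antibody is unreliable, start with PCR and accept possible losses.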